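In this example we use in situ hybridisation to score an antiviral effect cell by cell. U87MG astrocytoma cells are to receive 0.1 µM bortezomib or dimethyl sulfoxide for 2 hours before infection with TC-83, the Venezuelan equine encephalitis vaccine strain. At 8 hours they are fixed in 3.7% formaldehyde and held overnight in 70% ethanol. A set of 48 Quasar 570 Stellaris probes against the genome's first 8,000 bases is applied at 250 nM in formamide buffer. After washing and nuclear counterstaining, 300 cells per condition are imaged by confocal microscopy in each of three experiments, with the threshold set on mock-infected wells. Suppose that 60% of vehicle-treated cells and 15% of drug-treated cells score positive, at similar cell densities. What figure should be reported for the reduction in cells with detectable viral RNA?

Let's start with what could make a cell bright. Could the probes be binding something else? A stray match recruits one or two dyes, whereas a viral genome can recruit up to 48, and replicating cells hold thousands of genomes by eight hours. Our mock wells account for ordinary host background. An infection-induced transcript would need to bind many different probes, or be extraordinarily abundant, to compete. That is unlikely, and we have no reason to suspect a second virus.

Could we run out of probe? Roughly 100 µl at 250 nM gives us about 10^13 molecules. Even 100,000 cells with 100,000 genomes each offer only about 5 × 10^11 sites, so we have ample excess. Very bright cells might saturate the detector, but they would still score positive.

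Could selective cell loss explain the difference? We would need to lose most of the would-be positive cells, which would substantially thin the monolayer, yet our densities are similar.

So we calculate 1 − 15/60 and report a 75% reduction in the proportion of cells with detectable viral genomic RNA at eight hours. That is a fall from 60% to 15%, or 45 percentage points.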